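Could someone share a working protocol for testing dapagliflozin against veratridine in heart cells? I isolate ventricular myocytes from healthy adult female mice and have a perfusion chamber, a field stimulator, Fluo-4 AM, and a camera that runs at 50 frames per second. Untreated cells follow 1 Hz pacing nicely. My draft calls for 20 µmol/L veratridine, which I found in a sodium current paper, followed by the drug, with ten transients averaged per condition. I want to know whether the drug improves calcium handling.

The most important change is to start veratridine a thousandfold lower, near 20 nmol/L. That can provoke unpaced transients within minutes, whereas your planned dose is likely to cause overload and hypercontracture beyond rescue.

Sodium current papers control voltage and dialyze the cytoplasm. In your cells, a handful of open channels can extend each depolarization and let sodium accumulate, shifting sodium/calcium exchange toward calcium gain. This probably explains why so little is needed.

1. Load with 1 µmol/L Fluo-4 AM for 30 to 60 minutes. Stimulate at 1 Hz, about 10% over threshold, and image in dim light at no less than 20 frames per second. Keep only stable cells without spontaneous activity.

2. Find your dose. From 20 nmol/L, go lower if cells head toward hypercontracture, or slightly higher if they remain regular. You want continuing extra events and survival to the end. The starting value comes from limited work in male mice, without a dose-response curve, so verify it in your females at your temperature and bath calcium.

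3. Follow each cell through baseline, veratridine, veratridine with dapagliflozin, and veratridine alone again. Perfuse each treatment for over two minutes.

4. Capture the last 50 seconds of each period without gaps, save the stimulus times, and count peaks that match no stimulus. Averaging ten transients could hide them.

5. Compare within cells and compute suppression as 1 − (mean count with both agents)/(mean count with veratridine only). Relief may be partial. Events returning after drug removal argue against rundown.

6. Confirm that 10 µmol/L ranolazine, 50 µmol/L lidocaine, or 5 µmol/L tetrodotoxin reduces the count, and check dapagliflozin alone on normal transients.

Before attributing any benefit to selective late current block, you will need separate measurements of late current, peak current, and sodium/calcium exchange.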